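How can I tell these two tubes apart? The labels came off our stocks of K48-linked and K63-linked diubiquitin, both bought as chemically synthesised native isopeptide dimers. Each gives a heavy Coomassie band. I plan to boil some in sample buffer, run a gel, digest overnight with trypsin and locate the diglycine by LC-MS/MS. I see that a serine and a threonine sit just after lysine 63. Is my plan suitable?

Boiling followed by overnight trypsin is the standard route, and its weakness is that heat and mild alkali can release some ester-linked ubiquitin. That matters when the attachment is through serine, threonine or cysteine, especially in scarce samples. Your dimers were synthesised with isopeptide bonds, which tolerate both treatments regardless of neighbouring residues. Carry on as planned, with no need for ester standards or an acidic digest. Set a variable 114.0429 Da modification on lysine, skip iodoacetamide because it can mimic that mass, and label each tube by its localised linkage peptide.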